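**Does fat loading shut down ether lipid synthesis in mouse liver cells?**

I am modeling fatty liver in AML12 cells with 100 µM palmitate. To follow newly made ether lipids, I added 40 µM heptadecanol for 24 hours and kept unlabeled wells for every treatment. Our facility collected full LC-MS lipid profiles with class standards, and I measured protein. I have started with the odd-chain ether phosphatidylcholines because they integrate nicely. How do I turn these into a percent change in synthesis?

Integrate the ether phosphatidylethanolamines (PE) before you calculate anything, and keep them apart from phosphatidylcholine (PC). In normal HeLa cells, palmitate reduces ether PC labeling considerably while barely affecting ether PE. In beta-oxidation mutants, PC can even stay flat through a nearly complete PE rescue. Your PC peaks, or a combined total, could thus suggest a shutdown that never happened.

Make PE(O-39:7) your lead marker and PC(O-37:4) your secondary one. Work out (area / class standard area) × standard amount / mg protein, then take away the value from that treatment's unlabeled wells. Calling the result S, the percent change for each marker is 100 × (S with palmitate / S without palmitate − 1).

The HeLa evidence is limited and may not carry over to mouse liver cells. Run a labeling time course to confirm that both markers are plentiful and increasing, and see whether other ether PE species agree. Look at palmitoyl diacyl PC as well. If it grows as other PC species shrink and ether PE holds steady, suspect a reshuffled PC pool first.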